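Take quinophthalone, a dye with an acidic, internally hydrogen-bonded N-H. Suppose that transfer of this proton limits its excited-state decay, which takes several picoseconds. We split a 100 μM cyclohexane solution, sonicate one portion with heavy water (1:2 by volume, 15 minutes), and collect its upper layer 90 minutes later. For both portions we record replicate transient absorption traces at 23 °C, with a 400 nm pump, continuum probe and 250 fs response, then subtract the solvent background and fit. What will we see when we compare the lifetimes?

During sonication, a dye molecule stays mostly in the cyclohexane but repeatedly meets D2O, both dissolved and at droplet surfaces. Its internal hydrogen bond slows exchange, but the proton is acidic and deuterium is in enormous excess, so substantial conversion to N-D is expected. During the 90-minute wait the droplets settle, while the dye remains in contact with the deuterium reservoir.

The first opportunity to lose the label comes on transfer, when the molecule meets moisture from air and glass. However, the collected cyclohexane carries roughly a few millimolar dissolved D2O, tens of times the dye concentration. Erasing the label would require enough ordinary water to overwhelm that reserve, which is unlikely with prompt transfer to a dry, capped cell. Modest back-exchange would only reduce the apparent effect.

Water exposure might also produce a hydrate with different kinetics, mimicking an isotope effect. To matter, this would have to involve a sizeable fraction of the dye. Millimolar water competes poorly with a preorganised internal hydrogen bond, and the conjugated carbonyls have little tendency to add water covalently. The molecule reached by the pump should therefore be the same internally bonded dye in a nonpolar solvent, now carrying a deuteron.

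The D2O-treated portion should show a longer excited-state lifetime, with essentially unchanged spectral shapes. The lower zero-point energy and poorer tunnelling of deuterium slow the rate-limiting transfer, giving a normal kinetic isotope effect. Its size depends on the barrier and the extent of exchange, but even an illustrative factor of 1.5 on several picoseconds is readily resolved with a 250 fs response. Any residual N-H dye will contribute the original faster decay, making the fitted ratio a lower bound on the intrinsic effect.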